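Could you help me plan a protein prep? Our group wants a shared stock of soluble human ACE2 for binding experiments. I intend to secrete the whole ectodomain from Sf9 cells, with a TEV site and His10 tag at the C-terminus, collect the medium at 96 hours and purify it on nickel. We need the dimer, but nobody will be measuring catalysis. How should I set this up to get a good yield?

Put the T371W mutation into your construct before you make the baculovirus. ACE2 is a zinc carboxypeptidase, and the wild-type ectodomain trims off its own C-terminal His tag during culture. The cells secrete it normally, but by harvest much of it can no longer bind nickel. An anti-His blot is weak too, so you could easily discard a productive culture as a failure.

T371W obstructs the substrate pocket and preserves the tag. Express residues 19–740 with this change, harvest at 96 hours and run your nickel purification. Expect about 10 mg per litre. Leave EDTA out of the medium: it is the way to protect wild type when activity is needed, but it lowers even the mutant's yield to 1 mg/L or less.

The mutant is still a dimer and binds the SARS-CoV-1 and SARS-CoV-2 receptor-binding domains about as tightly as wild type. Anyone relying on another binding surface should compare the two forms. Note on the tubes that a little enzyme activity remains, and grow one litre for every 10 mg you want.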